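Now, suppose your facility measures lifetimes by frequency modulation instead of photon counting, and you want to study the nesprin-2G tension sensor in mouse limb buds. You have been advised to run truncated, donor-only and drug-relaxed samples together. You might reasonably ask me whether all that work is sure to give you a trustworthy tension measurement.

It will expose a mismatched baseline, but it gives only relative tension. Controls usually read shorter. This sensor reads shorter than its control in limb bud, then shortens further on relaxation, and changing instruments won't remove that. The cause is unsettled, and if it involves clustering, changes in clustering could mimic tension.

So compare means, confirm matching localisation, take zero FRET from donor alone, and give both constructs drug or vehicle. Expect only the sensor to move, and then report your regional differences within that sensor.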